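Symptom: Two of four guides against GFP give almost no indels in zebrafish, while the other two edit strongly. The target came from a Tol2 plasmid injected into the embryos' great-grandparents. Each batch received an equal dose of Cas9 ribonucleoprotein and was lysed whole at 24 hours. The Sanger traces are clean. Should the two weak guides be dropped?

Yes, drop them. Whole-embryo lysate can conceal editing when the target is on freshly injected plasmid, because cytoplasmic copies apparently remain uncut and swamp the edited nuclear ones. That situation calls for nuclear isolation and a doubled dose. These embryos inherited their GFP through three generations, so it sits in a chromosome and there is no free plasmid to dilute the signal. Keep the ordinary lysate and dose, compare each trace with an uninjected sibling's using TIDE, and proceed with the two guides that score highest.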